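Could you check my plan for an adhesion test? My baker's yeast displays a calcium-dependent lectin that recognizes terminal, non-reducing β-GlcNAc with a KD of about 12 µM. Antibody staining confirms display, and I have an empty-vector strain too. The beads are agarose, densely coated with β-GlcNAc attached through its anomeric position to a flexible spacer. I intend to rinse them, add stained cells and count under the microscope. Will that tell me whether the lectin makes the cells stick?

Yes, rinse the beads and go ahead. A lectin like yours can give a false negative on commercial chitin beads, where each long chain has one non-reducing end that may be buried. Those beads call for partial chitinase digestion. Yours carry many individual sugars on spacers, each already presented as a terminal residue, so a cell should reach enough of them to hold on. Digestion would serve no purpose.

1. Wash away the storage solution, and suspend each stained strain in binding medium with 10 mM CaCl₂.
2. Combine cells and beads at 3:1.
3. Add 1 mL medium to 200 µL of mixture, invert, and wait two minutes. Invert again, allow ten seconds of settling, and draw off the liquid. Repeat this wash once.
4. Count about ten comparable fields per strain and calculate attached/(attached + free). This fraction describes only the cells left after washing.

Clearly greater attachment than in the empty-vector strain supports lectin-mediated adhesion, especially if free GlcNAc blocks it. Do not score cells that merely clump together as attached.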